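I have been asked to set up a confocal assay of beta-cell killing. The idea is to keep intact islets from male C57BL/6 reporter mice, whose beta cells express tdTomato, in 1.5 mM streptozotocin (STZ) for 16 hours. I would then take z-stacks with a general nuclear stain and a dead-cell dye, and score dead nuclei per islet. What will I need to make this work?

A dead nucleus won't tell me whose it was, since beta cells lose tdTomato as they die. That matters because 1.5 mM for this long kills nearly all islet cells, and using a microscope doesn't change that. At 1 mM, the reduction is confined to beta cells.

So I should score survivors. I'll image size-matched islets in vehicle and freshly dissolved 0.5, 1 and 1.5 mM STZ, counting dye-negative cells with and without tdTomato through the same depth. I need numbers per islet, each divided by its vehicle value, because proportions could hide a fall in both. Heat-killed islets will show whether the dye reaches the depth I count.

Why would non-beta cells die at all, if STZ gets in through GLUT2? The cause isn't known. I can rely on the fact that they do die at the higher dose, and I can pick a concentration without an explanation.

I'll plan on 1 mM, and step down if my living non-beta count drops along with the beta count.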